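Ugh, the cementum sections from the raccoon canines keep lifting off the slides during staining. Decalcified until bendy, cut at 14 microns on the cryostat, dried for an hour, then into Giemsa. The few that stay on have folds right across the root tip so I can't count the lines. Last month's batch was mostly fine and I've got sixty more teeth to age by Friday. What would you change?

My bet is too little drying, possibly with poorer slides than last month's.

1. Use fresh positively charged or chrome alum gelatin slides. Dry sections flat overnight at about 37°C, then stain and rinse gently.
2. Check decalcification, because bendy teeth can retain mineral. If cutting feels gritty, decalcify longer. Rinse for several hours in running water, since leftover acid hurts adhesion and staining.
3. For folds, use a fresh blade, adjust the antiroll plate and turn the block so the root tip isn't cut first. Flatten sections on a drop of water before drying.

Tonight, try spare sections on old and fresh slides, and keep cutting onto fresh ones meanwhile. If they still lift tomorrow, stain them free floating and mount afterwards, which should keep Friday within reach.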